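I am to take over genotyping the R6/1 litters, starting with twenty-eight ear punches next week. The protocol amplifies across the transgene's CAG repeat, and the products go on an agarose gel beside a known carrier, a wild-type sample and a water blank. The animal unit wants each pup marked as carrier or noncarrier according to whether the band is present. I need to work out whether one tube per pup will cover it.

This is a long CAG repeat, so I should think about what can change between reactions. With expanded striatal DNA on a capillary instrument, the local peaks differ somewhat in height and position from one PCR to another. That matters when someone wants to assign those peaks to individual mice, and it would call for a set of repeated reactions from one extract before making any table.

The animal unit, however, only wants to know whether there is a band. I will not be measuring peak positions or heights, and a slightly broader or shifted band would still mean a carrier. Measuring peak scatter would not alter any call.

What I need is the ordinary care of genotyping. The known carrier must give the expected band, and the wild-type sample and blank must lack it. If a control fails I will redo the batch, and if a lane is faint or an extract looks doubtful I will redo that sample.

I will set up one tube per pup, thirty-one with the controls, and score them from the gel.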